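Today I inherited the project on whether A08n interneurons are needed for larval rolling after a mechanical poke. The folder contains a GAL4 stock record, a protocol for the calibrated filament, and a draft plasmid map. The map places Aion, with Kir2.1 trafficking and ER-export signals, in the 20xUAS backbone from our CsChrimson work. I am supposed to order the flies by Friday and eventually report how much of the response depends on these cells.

Since I need the size of the contribution, my unsilenced larvae must roll normally. The draft puts that at risk. Aion with these signals can impair behavior at 20xUAS before any activation. I could still get a significant light effect while measuring it from a depressed baseline.

I will move the insert into the 5xUAS vector pUAST-attB and use attP2. That level can suffice for silencing, although the evidence covers only one neuron type. Had we chosen KCR1, I would order its validated 20xUAS lines, since 5xUAS is untested for that protein.

My first assay will compare unlit, retinal-fed experimental larvae with driver-only and effector-only larvae. If they differ, I will eliminate light leaks, give 595 nm closing light, and test again. A lasting deficit means reducing expression further.

Then I will score rolling before opening, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing, with Kir2.1 under the same driver as my benchmark. I will keep the lowest expression that gives normal initial rolling, adequate inhibition, and recovery.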